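How much can a simplified test tell you about survival in the complete system?

Cultured intestinal lining, kept short of oxygen on its upper side, can be destroyed by fasting levels of bile. With gut bacteria also present, it withstands the same dose. Nobody knows why, but testing bile alone would condemn a workable culture.

Wheat breeders meet something similar with the fungus that causes bunt. Some lines fail after weeks in a cold room followed by greenhouse growth, yet resist it outdoors, probably because extended chilling favours infection. In both cases, the laboratory version gives way more easily.

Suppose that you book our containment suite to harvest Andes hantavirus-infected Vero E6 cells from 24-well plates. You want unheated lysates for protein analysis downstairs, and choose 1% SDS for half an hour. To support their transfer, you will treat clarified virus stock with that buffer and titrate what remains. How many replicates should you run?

Before counting replicates, notice that you would test one material and transfer another. Cleaning a preparation can strip away protection, and repetition only makes the resulting bias more precise. Your clarified stock corresponds to the bacteria-free lining or the indoor wheat, and will exaggerate killing. Their errors waste something useful, whereas yours would send live virus downstairs, so we require a strict pass or fail.

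Unheated 1% SDS cuts free hantavirus roughly 10,000-fold, yet leaves infected monolayers infectious after 30 minutes. Shielding by viscous lysate is one untested explanation. We suggest 0.5% NP-40 for 30 minutes, which is gentler but, on limited evidence, leaves nothing detectable.

Run at least three replicates on infected cells, at your highest cell load and smallest buffer volume. Remove detergent by two rounds of dilution and 100-kDa ultrafiltration, and include saline-treated infected cells and virus-spiked processed lysate as positive controls. Culture for at least 7–9 days, then test by immunostained plaque assay. Apply for release only if both controls grow and every treated replicate is negative.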